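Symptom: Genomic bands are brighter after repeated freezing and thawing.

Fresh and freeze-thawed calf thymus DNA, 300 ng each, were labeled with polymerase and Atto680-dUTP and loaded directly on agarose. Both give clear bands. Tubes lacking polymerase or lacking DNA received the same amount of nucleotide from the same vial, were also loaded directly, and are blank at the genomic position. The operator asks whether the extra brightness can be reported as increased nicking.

Fluorescent dUTP preparations sometimes contain impurities that run alongside genomic DNA and pass for incorporated label. This affects CF680R-dUTP and certain lots of Atto680-dUTP, and the remedy is a P30 gel-filtration spin column before loading. Such material would appear in an unpurified lane containing dye but no DNA, while dye clinging to DNA would appear without polymerase.

Here both lanes are empty despite receiving the full dose from the same vial, and even the weaker sample is clearly visible. This lot contributes no meaningful background, so direct loading was appropriate.

Action: Quantify the existing scan. For each sample, take the band intensity minus the no-polymerase reading, and divide by the product of the in-gel calibration slope and the micrograms of DNA in the band. Provided the response is linear and replicates agree, report the higher value as a relative increase in nicking. Avoid equating dye molecules with breaks, because a single break can acquire several. Run the same two controls when you open another lot.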